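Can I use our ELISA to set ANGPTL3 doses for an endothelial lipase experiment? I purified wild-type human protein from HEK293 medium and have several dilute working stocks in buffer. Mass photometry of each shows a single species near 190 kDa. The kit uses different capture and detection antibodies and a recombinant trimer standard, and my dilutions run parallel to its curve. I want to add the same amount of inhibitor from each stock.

**Best answer:** The usual approach is to read concentration off the kit's curve, and its flaw is that two different antibodies also count monomers. That matters in human serum, where most ANGPTL3 appears to be monomer that cannot inhibit endothelial lipase. There you would use the same monoclonal for capture and detection.

Your stocks, however, contain a single species at the trimer's mass, so total protein and trimer are effectively the same quantity. Use the kit as planned. Correct for dilution, divide ng/mL by 190 to obtain nM trimer, and dose accordingly.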